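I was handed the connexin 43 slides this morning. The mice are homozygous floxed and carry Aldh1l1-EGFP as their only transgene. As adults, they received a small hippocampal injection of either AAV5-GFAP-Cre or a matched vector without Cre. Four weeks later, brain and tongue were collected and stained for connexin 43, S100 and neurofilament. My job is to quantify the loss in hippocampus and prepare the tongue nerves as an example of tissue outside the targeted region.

Aldh1l1 and tongue nerves on the same sheet make me stop for a moment. With Aldh1l1-CreERT2 and systemic tamoxifen, I could not assume those nerves were intact. Their Schwann cells express Aldh1l1, and that driver can lower a floxed protein there.

In these mice, however, the Aldh1l1 transgene makes only EGFP. All the Cre comes from a small injection into the hippocampus, which gives it no realistic route to Schwann cells in the tongue. A green cell in a tongue nerve would tell me that the promoter is active, but it would not mean that anything had been deleted. I can use the tongue as requested and do the standard analysis.

1. I will have the slides coded so that I do not know which vector each mouse received.
2. I will set exposures on control sections, avoid saturation, and hold the settings constant across groups for each tissue.
3. I will choose matched hippocampal fields from anatomy and the injection coordinates. Choosing them by weak connexin staining would exaggerate the loss.
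4. I will trace tongue bundles in the neurofilament channel and use S100 to define their glial area.
5. I will measure connexin 43 in each region and subtract background, using the same rule for both groups.
6. I will average the fields to get one hippocampal value and one tongue value per mouse, since the mouse is what was injected.
7. I will decode the slides and report the difference between vector groups for each tissue, with a confidence interval.

I expect a decrease around the injection site and similar tongue staining in both groups. The legend will describe a local viral deletion in hippocampus, with tongue nerves shown as untargeted tissue.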